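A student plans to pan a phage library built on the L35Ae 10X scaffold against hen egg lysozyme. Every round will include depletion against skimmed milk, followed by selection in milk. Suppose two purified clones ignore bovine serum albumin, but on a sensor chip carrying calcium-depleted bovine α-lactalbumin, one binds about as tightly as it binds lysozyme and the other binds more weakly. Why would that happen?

**1. Is this outcome compatible with a properly performed depletion?**

Yes. α-Lactalbumin is a homologue of lysozyme, and clones from this kind of selection can bind both about equally. Depletion removes only some binders, and only those recognising the forms presented. Serum albumin is unrelated, so that control misses the cross-reaction.

**2. How much is understood about why these clones get through?**

The reason is unknown. Other milk components might hide α-lactalbumin during panning. Alternatively, this scaffold's oligomers might barely recognise the native protein yet cling to a crowded, partly unfolded layer on a chip. The chip result cannot distinguish these possibilities, and calcium-loaded protein might behave differently.

**3. How should the student choose a clone?**

She should compare each clone's affinities for lysozyme and for α-lactalbumin in her samples' calcium state, running the parent scaffold to check for inherited binding. Next, she should pre-incubate subsaturating binder with buffer, lysozyme, serum albumin or native α-lactalbumin titrated to about 100 µM, then apply it to lysozyme-coated wells with homologue-free blocker. Competition by α-lactalbumin but not albumin confirms cross-reactivity. She should keep a clone only if lysozyme competes and sample-level α-lactalbumin barely does.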